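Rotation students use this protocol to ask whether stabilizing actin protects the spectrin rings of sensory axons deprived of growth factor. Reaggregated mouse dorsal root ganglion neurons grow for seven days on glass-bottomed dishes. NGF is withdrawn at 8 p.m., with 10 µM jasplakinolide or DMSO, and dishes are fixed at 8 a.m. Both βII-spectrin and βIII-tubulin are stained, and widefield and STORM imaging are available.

Most people begin by finding bright spectrin and scoring its periodicity. That flatters the drug, which preserves order in most regions but leaves others bare. Withdrawal instead disorders spectrin without changing coverage.

1. Include time-matched, NGF-fed dishes with drug and with DMSO. Evidence for the gaps is narrow, so measure their extent yourself.

2. Pick unbundled axons under 700 nm wide by tubulin, which keeps bare stretches in the sample.

3. Work from about 3 mm beyond the cell bodies to 40 µm before the tip. Limited observations suggest poor proximal periodicity, so validate this range in healthy dishes.

4. Register and binarize the widefield channels, using one background-based spectrin threshold, and thin tubulin to centerlines. Calculate spectrin-positive centerline length over total centerline length to detect loss.

5. To detect disorder, bin STORM localizations at 10 nm, autocorrelate adjacent 1,900 nm segments, and average per axon. Amplitude equals the 190 nm peak minus the 95 nm trough.

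6. Show both results, giving amplitude with and without empty segments, because absence can masquerade as disorder.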